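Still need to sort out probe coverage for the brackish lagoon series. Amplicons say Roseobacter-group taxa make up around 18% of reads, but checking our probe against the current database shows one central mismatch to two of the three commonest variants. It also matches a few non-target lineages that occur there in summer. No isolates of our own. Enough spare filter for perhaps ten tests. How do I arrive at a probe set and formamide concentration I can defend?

I'd use your existing probe plus versions matching the two missed variants, mixed equally, with unlabelled competitors against the summer non-targets. Lowering the formamide to tolerate a central mismatch would sacrifice specificity.

Do the database work first. Run each version through SILVA TestProbe, allowing zero to two mismatches, and check the hits against your amplicons, using close full-length relatives where necessary. Competitors only help where the non-target has a mismatch. If those lineages match perfectly, you need another target site or a second, independent Roseobacter probe in another colour, counting only double positives. If they are very scarce compared with your targets, reporting the likely error may be enough.

Use mathFISH to check that the versions should melt similarly, then calibrate without spending lagoon filter. Culture collection strains with the right target sites are easiest, and Clone-FISH with cloned or synthesised 16S genes covers any missing variants. Test matched and mismatched cells from about 15 percentage points below the published formamide concentration to 15 above, in steps of five, with and without equimolar competitors. Keep your real protocol, temperature and matched wash salt, because curves don't transfer exactly between ordinary FISH and CARD-FISH. Choose the highest concentration before target brightness falls, provided the non-targets are dark.

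I'd then spend three pieces of a summer sample on the full mix at that concentration and five points either side, one on the mix without competitors, and one each on NON338 and EUB338 I-III. Use two from a date rich in the missed variants to compare the old probe with the mix, and keep two for repeats. Cutting smaller pieces may stretch this further.

If reference cells are out of reach, a five-point series on one lagoon sample, measuring brightness and counts, is a reasonable fallback, though weaker evidence of specificity. Report the probes, predicted coverage, curves and remaining non-target hits. Don't tune towards 18%, since rRNA gene copy number and PCR bias make read and cell fractions differ.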